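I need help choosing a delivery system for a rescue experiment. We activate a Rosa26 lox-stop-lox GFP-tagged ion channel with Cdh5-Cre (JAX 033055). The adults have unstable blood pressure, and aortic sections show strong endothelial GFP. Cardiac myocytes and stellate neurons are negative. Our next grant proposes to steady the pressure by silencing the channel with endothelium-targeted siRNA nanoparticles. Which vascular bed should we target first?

Establish that vessels are the right target before choosing particles. Your driver also recombines in nearly all nodose and lumbar dorsal root ganglion neurons, probably through fleeting embryonic expression. Vagal sensory neurons help regulate blood pressure, and endothelial silencing would leave their channel intact. Stellate neurons and myocytes are normally spared, so your negatives do not exclude this.

1. Section nodose and dorsal root ganglia from several untreated adults. Stain for NeuN and CD31, and count the GFP-positive share of neurons, using vessels and reporter-negative littermates as controls. The evidence across alleles is thin, so yours needs checking.
2. Cross the same allele to Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons but also targets blood lineages. Check its nodose neurons too.
3. Confirm comparable endothelial channel activity, then record pressure in both crosses.

Let that comparison decide the grant aim. If instability persists with neurons spared, vascular delivery is worth developing. If it disappears, neurons are implicated, and endothelial silencing may fail, although vessels could still contribute.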